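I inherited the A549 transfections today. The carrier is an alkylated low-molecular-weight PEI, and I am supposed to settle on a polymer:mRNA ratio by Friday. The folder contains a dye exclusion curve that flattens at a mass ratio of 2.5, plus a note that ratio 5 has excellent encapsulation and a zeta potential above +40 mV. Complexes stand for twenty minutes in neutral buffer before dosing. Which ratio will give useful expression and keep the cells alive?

My instinct is to call ratio 5 gentle because it contains little polycation. But nothing in this folder tells me how big the particles are. A greasy polycation can capture all the RNA, carry plenty of charge and still clump. Clumps would probably fall onto the monolayer and overdose it, so ratio 5 might be both brighter and deadlier than ratio 20.

I need diameters first. I will make ratios 5, 10 and 20 with constant RNA, wait the full twenty minutes, and size them in buffer and medium. A respectable polydispersity index will not excuse a micron-sized particle.

Suppose ratio 5 is huge. Adding polymer changes composition as well as size, so I also want that same recipe mixed at pH 5.4, alongside buffer alone and polymer alone. If it shrinks and the cells recover, aggregation becomes my leading explanation. That is short of proof, since acid may change other things.

Then I will compare the dispersed, tolerated mixtures in our functional assay. Acidic mixing can cost activity, so a higher ratio is my first candidate for routine use.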